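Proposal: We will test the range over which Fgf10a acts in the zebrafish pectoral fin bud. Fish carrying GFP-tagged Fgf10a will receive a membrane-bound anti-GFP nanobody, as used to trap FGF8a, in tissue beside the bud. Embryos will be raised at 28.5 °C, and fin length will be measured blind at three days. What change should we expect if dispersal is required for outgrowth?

Review: Any prediction here depends on a reagent being transferred to a new target, with only its final biological effect measured. Binders of a common tag do not always capture the different proteins that bear it. When they miss, the outcome is the same as if the protein's movement were dispensable.

Fins should therefore be shorter if dispersal matters and the trap removes enough Fgf10a. They could also be entirely normal, and the authors might then reject a real requirement. Success with FGF8a is encouraging but doesn't settle this. In C. elegans, a muscle Morphotrap effective against Wnt shows no capture of the FGF EGL-17::YPET. As that failure is unexplained, we can't say which case Fgf10a will resemble.

I ask for two measurements ahead of fin length. Tagged ligand should build up on the bystander tissue only when the trap is expressed, and it should fall on responding cells, compared at equal stages and distances from the source. If capture is absent, the authors should try expressing the receptor isoform that binds Fgf10a, checking that the host tissue stays normal. For the worm ligand, EGL-15(5A) in body wall muscle succeeds where the nanobody fails, although only about half the target cells end up displaced. The proposal should thus allow for an incomplete phenotype, and repeat both measurements for any replacement sink.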